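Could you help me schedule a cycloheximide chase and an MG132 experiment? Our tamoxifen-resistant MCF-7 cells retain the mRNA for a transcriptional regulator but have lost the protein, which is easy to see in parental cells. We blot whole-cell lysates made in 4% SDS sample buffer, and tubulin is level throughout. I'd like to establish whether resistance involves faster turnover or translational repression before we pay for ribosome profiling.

A chase needs a measurable starting band, and your resistant cells may contain protein that SDS alone recovers poorly. Tubulin cannot exclude that.

Begin by lysing matched pellets of both lines in your buffer with and without 300 mM NaCl, using 50 µL per million cells and identical sonication and heating. Compare equal cell equivalents on one membrane, normalizing complete, unsaturated bands to tubulin. The precedent, RGC-32, is a single qualitative example, so let this comparison decide.

If salt consistently improves detection, validate the band with siRNA and use that buffer for everything. Otherwise, retain your recipe and describe the protein as undetectable under these conditions. Blank chase lanes cannot give a half-life.

If protein is now visible but disproportionately scarce, try cycloheximide for 0, 1, 2, 4 and 6 hours, and separately compare MG132 with vehicle. Follow short-lived MYC to confirm both drugs work, and finish before cells start dying. Faster decay with MG132 rescue favors turnover. Stable protein that fails to accumulate supports reduced translation indirectly, making ribosome profiling worth considering.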